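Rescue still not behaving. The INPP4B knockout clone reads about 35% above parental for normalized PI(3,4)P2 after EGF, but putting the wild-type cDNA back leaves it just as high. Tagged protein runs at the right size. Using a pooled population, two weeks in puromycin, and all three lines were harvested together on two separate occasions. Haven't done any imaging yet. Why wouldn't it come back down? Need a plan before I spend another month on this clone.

My first suspicion is that too few cells in the pool express INPP4B. Puromycin resistance doesn't guarantee expression, and a small minority can give a convincing band while barely changing bulk lipid. A close second is that the 35% is a clonal difference, perhaps in EGFR or PTEN, which restoring INPP4B wouldn't correct. Third, the construct may be inactive or mislocalized despite being the right size.

This week, stain for the tag with and without EGF, using the knockout as your negative control. Count positive cells and check that the protein isn't aggregated or largely nuclear. If only 20% express, even complete rescue in those cells would only take you from 35% to 28% above parental. In that case, sort for expressers using a linked fluorescent marker, aiming for over 80% positive. Also blot with an INPP4B antibody to compare against endogenous levels, probe for EGFR and PTEN, and sequence the plasmid.

In parallel, test the phenotype without this clone. Use two independent siRNAs in parental cells for 72 hours, or fresh knockout pools with two guides, and confirm protein loss. Look at PIP3 in your existing runs if you acquired it, since a similar increase would suggest stronger PI3K signaling or less PTEN. If you normalize to PI, also compare PI per cell across the three lines, corrected with its internal standard, since less PI in the clone would inflate both ratios.

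If most cells express and independent depletion reproduces the rise, switch to untagged INPP4B with a separate fluorescent marker. Compare it with empty vector and catalytically dead C842A within a few days of transduction, before expression drifts.

Two harvests could easily miss a partial rescue of an effect this small. For the deciding comparison, use about four independent experiments with matched density and starvation, puromycin removed beforehand, and samples at 0, 2, 5 and 15 minutes of EGF.

Give this two to three weeks, and drop the clone if efficient independent depletion shows no rise. PTEN also removes PI(3,4)P2, so depleting it in both backgrounds is a good fallback for exposing a larger INPP4B effect.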